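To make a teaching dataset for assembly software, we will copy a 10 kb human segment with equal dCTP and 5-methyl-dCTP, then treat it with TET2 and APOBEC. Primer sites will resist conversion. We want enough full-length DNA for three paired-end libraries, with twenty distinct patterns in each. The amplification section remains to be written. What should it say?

Comments: The unwritten step must multiply DNA that is both long and extensively altered. Everyday conditions can fail on such material, and the cause is still unknown. Borrowing a routine recipe here could leave you with properly marked molecules but no libraries, and send you back to repeat a conversion that worked.

Carry 5-methyl-dCTP forward into this PCR, where it can rescue amplification and keeps the patterns intact. Treat these amounts as starting points.

1. Select a long-range polymerase that accepts both template uracil and 5-methyl-dCTP, and titrate the converted DNA towards about twenty amplifiable molecules in each library's reaction.
2. Supply 100 µM each of dCTP and 5-methyl-dCTP, with 200 µM each of dATP, dGTP and dTTP.
3. Extend for 10–15 minutes at 65–68 °C, alongside a standard-dNTP control.
4. Sample between 15 and 30 cycles, and adopt the lowest number giving sufficient full-length product.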